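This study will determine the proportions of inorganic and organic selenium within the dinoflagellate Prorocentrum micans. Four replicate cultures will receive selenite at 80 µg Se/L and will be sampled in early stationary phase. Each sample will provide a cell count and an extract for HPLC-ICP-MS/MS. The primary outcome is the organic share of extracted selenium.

Because saline alone can leave surface selenite that would be scored as intracellular, all samples will receive three centrifugal washes containing phosphate. Filters will be avoided because they can increase carryover.

Cells will be pelleted (5,700 × g, 20 minutes, 4 °C). For each wash, they will be resuspended in ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate (pH 7.5, without calcium or magnesium), spun (3,800 × g, 10 minutes, 4 °C) and drained. Final pellets will go directly into liquid nitrogen.

Since evidence across species is sparse, we will first compare one, two and three washes, with and without phosphate, on pooled culture. Acceptance will rest on the extracts, as rinses cannot reveal selenite that stays bound. Selenite per cell, checked by standard addition, must plateau while organic peaks remain stable. We will test an extra wash if selenite is still declining, and revise salinity or spin force if organic peaks decline.

The remaining inorganic peak will be reported as putative, wash-resistant selenite.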